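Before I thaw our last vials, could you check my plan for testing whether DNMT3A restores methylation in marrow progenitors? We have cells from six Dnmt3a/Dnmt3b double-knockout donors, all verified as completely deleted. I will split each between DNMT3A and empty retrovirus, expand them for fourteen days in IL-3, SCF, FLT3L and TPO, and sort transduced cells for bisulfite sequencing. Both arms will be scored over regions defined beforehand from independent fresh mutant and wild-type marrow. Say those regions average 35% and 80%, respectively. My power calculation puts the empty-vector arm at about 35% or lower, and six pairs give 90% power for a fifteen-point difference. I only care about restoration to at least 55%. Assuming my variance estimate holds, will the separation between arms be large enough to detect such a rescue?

A rescue to 55% gives you at least twenty points of separation provided the empty-vector arm stays at or below 35%. That baseline comes from fresh marrow, so the calculation depends on what fourteen days of growth will do to it.

Could the controls gain methylation on their own? Proliferation tends to erode methylation through imperfect maintenance, but culture can also promote new methylation, and in cells lacking only DNMT3A, DNMT3B could supply it and narrow your gap. Your donors have verified complete deletion of both enzymes. DNMT1 remains, but it mainly copies existing patterns, and its weak de novo activity is unlikely to add many points across your regions in two weeks. Complete deletion also leaves no appreciable population of undeleted cells to take over. I would expect the controls to hold steady or drift down.

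The cytokines could favour progenitors whose methylation differs somewhat from that of whole marrow, but the controls would have to exceed 40% before your gap fell below fifteen points, and nothing here suggests a shift that large. Because the regions were defined in independent samples, you have also avoided selecting for chance differences between your own arms. Splitting each donor handles donor variation, and sorting both arms keeps untransduced cells from diluting the result.

Restoring DNMT3A may encourage differentiation and slow expansion, leaving weaker expressers overrepresented by day fourteen. That could affect whether the treated cells reach 55%, which I cannot promise. It would not make a population that does reach 55% harder to distinguish from its control, and that is the outcome you have asked to detect.

So yes, the separation should be large enough. If your variance estimate holds, a paired test with 90% power for fifteen points has roughly 99% power for twenty, and downward drift in the controls would widen the gap at that endpoint. I am fairly confident in the baseline, chiefly because both de novo enzymes are absent. Thaw the vials and run the experiment as planned.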